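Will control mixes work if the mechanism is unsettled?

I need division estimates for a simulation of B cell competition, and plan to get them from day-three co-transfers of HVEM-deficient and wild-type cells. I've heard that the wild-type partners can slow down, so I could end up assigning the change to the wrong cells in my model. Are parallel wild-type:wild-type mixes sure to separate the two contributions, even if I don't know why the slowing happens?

Yes, provided you compare each population with its counterpart. The mutants may take more of a limited supply of T cell help, or they may hold on to helpers longer. Neither explanation is established, and the design works under either because it measures the neighbors' change directly.

Prepare mutant:reference and littermate:reference mixes from one reference preparation. Match allotypes, ratio, dose and immunization, and use roughly equal numbers of hosts. Measure the highly divided fraction of each population.

Your model then has two targets. One is mutant minus littermate. The other is reference cells beside mutants minus reference cells beside littermates. Merely subtracting the control gap from the test gap collapses these into the first minus the second. Since the neighbors' slowing can make up most of that number, using it as a mutant boost could badly overstate the boost.

The design doesn't guarantee precision, so calculate intervals for both changes and their difference, with mice as replicates and experiments as blocks. Wide intervals justify only a relative advantage. Run both mixes, and carry the two changes into the simulation separately with their uncertainties.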